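When does a signal stop meaning what its name says? In today's reading, MPP8 serves as a proxy for the gene-silencing complex HUSH. Yet it also binds chromatin independently, so perturbed cells can gain MPP8 at sites where they are losing HUSH.

In virus-infected mouse skin, standard macrophage markers also label cells bearing the neutrophil marker Ly6G, and macrophages are overcounted unless Ly6G is stained too. In both settings, it takes a second identifier to reveal that one label covers two things.

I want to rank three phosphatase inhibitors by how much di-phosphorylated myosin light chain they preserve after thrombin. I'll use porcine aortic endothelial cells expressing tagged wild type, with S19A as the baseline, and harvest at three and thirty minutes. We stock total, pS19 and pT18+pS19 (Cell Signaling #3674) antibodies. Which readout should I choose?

My baseline lies outside the native material that justifies those antibody names, so something else could share a label. S19A phosphorylated only at T18 is my equivalent of independent MPP8 or the Ly6G cells. Subtracting its signal would understate what the inhibitors preserve.

On blots, #3674 detects S19A as well as wild type, though not T18A or T18A/S19A. Its apparent specificity in native lysates and staining is no protection. I'll therefore separate the forms on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, add the double mutant as my blank, and probe for total light chain. My readout will be the two-phosphate band divided by all three forms together.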